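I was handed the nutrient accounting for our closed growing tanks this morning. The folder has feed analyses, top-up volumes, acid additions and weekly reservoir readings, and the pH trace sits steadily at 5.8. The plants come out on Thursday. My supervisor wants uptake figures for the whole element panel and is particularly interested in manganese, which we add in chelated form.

I could finish today by subtracting what's left from what went in. That would probably do for most of the panel, but for manganese it only tells me what left the water. Perhaps all of it reached the plants, or perhaps over half didn't. The chelate and tidy pH trace can't settle that, and neither would a perfect potassium balance.

Could I call any difference root uptake? No, the roots may contain very little. Could I just halve the number? That would be badly wrong if our tanks lose nothing.

So I need Thursday's plants. I'll bag young leaves, mature leaves, stems and roots separately, dry and weigh them, and get concentrations for each. Multiplying mass by concentration and adding across bags gives me uptake.

Then I'll add what's still dissolved and divide by everything supplied. If the other elements land near 100% and manganese is well below, I'll call the remainder unaccounted for, since I can't show where it went.

If the tissue work falls through, I'll present unadjusted depletion as an upper limit.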